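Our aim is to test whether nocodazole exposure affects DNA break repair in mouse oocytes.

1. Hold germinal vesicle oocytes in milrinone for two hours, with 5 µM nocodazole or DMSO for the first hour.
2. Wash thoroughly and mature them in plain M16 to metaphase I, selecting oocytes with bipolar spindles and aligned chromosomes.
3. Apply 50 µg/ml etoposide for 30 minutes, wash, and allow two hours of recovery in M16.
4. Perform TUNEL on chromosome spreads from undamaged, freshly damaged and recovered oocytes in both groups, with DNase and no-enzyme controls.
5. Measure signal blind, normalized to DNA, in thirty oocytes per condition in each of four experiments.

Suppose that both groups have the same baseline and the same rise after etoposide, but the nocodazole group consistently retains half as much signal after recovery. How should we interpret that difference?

The nocodazole is removed hours before any damage is applied, so my first concern is whether it could still be acting. Its binding is reversible, the oocytes are washed and matured without it, and those selected have built bipolar spindles with aligned chromosomes. Substantial carryover therefore seems unlikely. That also means I cannot read this as repair in the absence of microtubules, since both groups have spindles when repair takes place.

Milrinone raises cyclic AMP signalling, and DMSO has effects of its own, but both groups receive them. Dismantling microtubules can also disturb transport, chromatin organization and stress signalling, with consequences that could outlast the drug. Those would be real effects of exposure, which is what the aim asks about.

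I next wonder whether the treated oocytes simply suffer less damage or label less readily. The equal baselines and equal rises argue against both, and normalizing to DNA guards against unequal loss of material from the spreads. Selection at metaphase I makes a gross difference in stage unlikely, although it restricts the conclusion to oocytes that mature normally. If far fewer treated oocytes qualified, I might be comparing an unusually robust subset with ordinary controls.

Etoposide sets a further limit on the meaning. It holds topoisomerase II on cut DNA, and after washout the enzyme can reseal some of those cuts itself. TUNEL detects accessible DNA ends, so its decline could include that resealing as well as repair by cellular pathways, and it says nothing about accuracy. Half the residual signal at one time point also need not mean twice the repair rate.

Provided the difference holds with the four experiments as the replicates, I would be fairly confident in the straightforward reading: earlier, transient nocodazole exposure leads to more complete removal of etoposide-induced breaks within two hours in oocytes that reach a normal metaphase I. I would go ahead with the outline and report it in those terms, leaving the mechanism open and giving the proportion of oocytes that passed selection in each group.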